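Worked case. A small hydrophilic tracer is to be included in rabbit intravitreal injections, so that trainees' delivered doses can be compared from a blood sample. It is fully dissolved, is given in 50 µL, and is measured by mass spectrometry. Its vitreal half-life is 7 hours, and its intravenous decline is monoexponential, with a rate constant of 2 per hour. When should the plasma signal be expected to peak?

Notice that the tracer's movement is characterised at its origin but will be read at its destination. An emptying rate sets the delivery rate only if the passage between them is quick. A slow passage both postpones and flattens the signal.

Here the vitreal rate, k1, is about 0.1 per hour. Direct transfer predicts a peak at ln(2/0.1)/(2 − 0.1), or about 1.6 hours. If the tracer is detained on its way to blood, a sample taken then will read low, and a sound injection could be scored as incomplete.

Such delays can occur, probably through a transit stage whose rate, k2, is close to k1. With rapid systemic elimination at rate k5:

Tmax ≈ ln(k2/k1)/(k2 − k1) + 1/k5

For equal rates, the first term becomes 1/k1, giving roughly 10.5 hours. In practice, allow for a broad maximum at 10–24 hours, about half as high as the direct prediction.

Laboratories do not all find this delay, so both outcomes remain possible until the tracer is tested. Simulate each, varying k2 threefold around k1. After injections by an experienced operator, sample densely from the first hour through 24 hours and follow the tail to 42. Fit k2 with k1 and k5 fixed, and choose the trainees' sampling time from the resulting curve.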